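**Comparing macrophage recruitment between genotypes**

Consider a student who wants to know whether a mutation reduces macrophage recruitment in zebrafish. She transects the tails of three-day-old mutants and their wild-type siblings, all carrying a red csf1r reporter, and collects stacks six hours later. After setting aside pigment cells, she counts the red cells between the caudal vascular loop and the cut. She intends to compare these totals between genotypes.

Whether a red count can stand for macrophages depends on the transgene. With mpeg1:mCherry (gl23), some neutrophils are red too. When that line is paired with mpx:GFP (i114), roughly a seventh of labeled cells at a six-hour tail wound can be expected to carry both colors, although the overlap is slight when the reporter colors are swapped. Users of gl23 therefore need the neutrophil marker, and should assign evenly double-labeled cells to the neutrophil total.

This student's label is driven by csf1r, and it does not mark the mpx:GFP neutrophil population. It does mark pigment cells, which she has already excluded. Her planned count is appropriate, and no additional cross is needed.

She should apply the same threshold and anatomical boundaries to both genotypes, preferably with the files coded, and inspect individual slices wherever cells touch. Each larva contributes one count. She can then report the difference between mutants and siblings, with its confidence interval, as a difference in the number of macrophages at the wound.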